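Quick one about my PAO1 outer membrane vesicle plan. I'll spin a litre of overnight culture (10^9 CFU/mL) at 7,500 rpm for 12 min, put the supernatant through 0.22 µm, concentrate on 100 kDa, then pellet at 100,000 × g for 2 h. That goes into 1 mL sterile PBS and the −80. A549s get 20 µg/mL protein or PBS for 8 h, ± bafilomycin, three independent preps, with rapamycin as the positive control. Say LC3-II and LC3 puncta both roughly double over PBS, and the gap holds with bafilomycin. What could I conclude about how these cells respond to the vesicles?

Your spin will leave live PAO1 in the supernatant, and infection could itself raise LC3-II. However, an intact 0.22 µm filter retains Pseudomonas by many orders of magnitude, and you filter before concentrating. Any rare survivor then faces freezing without cryoprotectant, dilution and just 8 hours with the cells, so carryover is very unlikely to explain a doubling across three independent preps.

You could conclude that your vesicle preparation induces autophagy in A549s at 20 µg/mL by 8 hours. Bafilomycin is what tells you this: if the vesicles merely blocked lysosomal clearance, the gap would close once clearance was blocked in both groups. Because it holds, the cells are making more autophagosomes.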